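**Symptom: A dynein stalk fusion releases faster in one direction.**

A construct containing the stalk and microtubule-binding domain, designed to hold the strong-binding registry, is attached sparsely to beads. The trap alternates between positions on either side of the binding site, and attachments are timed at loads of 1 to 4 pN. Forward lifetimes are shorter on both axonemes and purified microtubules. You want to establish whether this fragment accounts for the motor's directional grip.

**Possible cause:** Trap jumps can load a bond at tens of thousands of pN/s. They can speed forward release while leaving backward release alone, making a fragment look asymmetric when it is symmetric under slow loading. Changing filaments, adding events or trimming early releases will not undo this.

**Remedy:** Remeasure the same preparation with slow ramps before assigning the asymmetry to the protein.

1. Keep the trap stationary and sweep the stage both ways along the filament at a nominal 5–6 pN/s. Use 0.06 pN/nm and 90 nm/s for tight binders, or 0.025 pN/nm and 225 nm/s for weak ones.
2. Accept only attachments starting at zero force. Reject rebinding before the bead has recentered.
3. Fit a line to the last 200 ms before each rupture to obtain r(F). Compliance makes this loading rate force dependent and lower than nominal.
4. Calculate k(F) = r(F)p(F)/S(F) for each direction, where p is the rupture-force probability density and S is the fraction surviving to F.
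5. Bootstrap confidence intervals and apply a Kolmogorov–Smirnov test to the two force distributions.
6. Run the complete motor domain without nucleotide as a positive control. Expect backward rupture forces between one and a half and two times the forward ones.
7. Check low-force rates against unloaded fluorescence lifetimes, allowing for faster release from vertical trap forces.
8. Verify the registry by cross-linking the stalk helices and comparing with a similarly cross-linked motor domain. Fusion alone may not hold it, and locking it can strengthen binding and reveal modest asymmetry.
9. Overlay jump and ramp rates for each direction. If they disagree, report protocol-dependent asymmetry and vary the jump's rise time.

**Limits:** The evidence covers one fragment. The loading spike is only a proposed cause, with no known safe threshold. Jumps are still appropriate when both protocols agree or when you are studying sudden loading.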